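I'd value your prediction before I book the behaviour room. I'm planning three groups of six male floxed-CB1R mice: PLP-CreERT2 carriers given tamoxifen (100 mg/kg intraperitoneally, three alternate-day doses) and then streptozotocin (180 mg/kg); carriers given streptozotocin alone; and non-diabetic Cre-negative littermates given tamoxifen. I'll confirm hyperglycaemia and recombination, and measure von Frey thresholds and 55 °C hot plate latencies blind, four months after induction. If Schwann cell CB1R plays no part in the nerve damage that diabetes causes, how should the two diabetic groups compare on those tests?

Let's follow a Schwann cell through the experiment. Over five days we give it three pulses of tamoxifen, Cre enters its nucleus, and the floxed sequence is cut out. The drug and its metabolites clear over days to a few weeks, while the deletion stays. The cell then spends months in high glucose, as does its counterpart in the other diabetic group. By testing day, the lasting difference between them is CB1R.

Could tamoxifen or the deletion shift sensitivity independently of diabetes? Only one diabetic group gets either, so we should ask. Tamoxifen can affect nociception while present, but to mislead us it would need to leave an effect comparable to the neuropathy about four months after a short course, which is unlikely. The deletion does persist, and we have no non-diabetic knockout to measure its effect. However, the established cannabinoid control of pain runs mainly through neuronal receptors, which we leave intact, so we have little reason to expect a large baseline shift.

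Now let's follow a beta cell. If streptozotocin arrives while tamoxifen is still around, might it be partly spared, giving milder diabetes? At 180 mg/kg in males, protection would have to be substantial, and our glucose checks would reveal it. A washout of a couple of weeks and continued glucose and weight records cover this well.

So we should expect the two diabetic groups to have similar von Frey thresholds and hot plate latencies, with both departing from the non-diabetic littermates to about the same extent. After four months of severe diabetes, the likeliest picture is sensory loss, with longer latencies and probably higher thresholds, although the mechanical direction varies in this model. Whichever way it goes, both groups should go together, and we can book the room.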